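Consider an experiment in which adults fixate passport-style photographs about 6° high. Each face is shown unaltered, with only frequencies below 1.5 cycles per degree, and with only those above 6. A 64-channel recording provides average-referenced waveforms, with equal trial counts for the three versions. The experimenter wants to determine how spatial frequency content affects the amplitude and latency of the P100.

Scalp voltage is the sum of simultaneously active sources. Approximate it as V(t) = aP(t) − bN(t), where P generates the P100, N is the negativity evoked by fine detail, and a and b depend on electrode position.

Wherever bN exceeds aP, voltage turns negative. This is the likely reason high-pass faces can reverse at O1, Oz and O2. Pooling these with positive lateral sites cancels signal in one condition alone. Therefore, measure every condition at PO7 and PO8, where overlap should be weaker.

Collapsing conditions gives (V₁ + V₂ + V₃)/3, which can stay positive despite one negative term. Therefore, plot each condition at all five sites and accept only sites where all three peak positively. This also tests the account locally, which matters because evidence is mixed and the bias is unquantified.

Nothing in the equation fixes which condition peaks first or highest, and labs differ on both. Therefore, widen a common 60 to 140 ms window until every peak has clearance. Measure the highest local maximum before the N170 for each participant, condition and electrode.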